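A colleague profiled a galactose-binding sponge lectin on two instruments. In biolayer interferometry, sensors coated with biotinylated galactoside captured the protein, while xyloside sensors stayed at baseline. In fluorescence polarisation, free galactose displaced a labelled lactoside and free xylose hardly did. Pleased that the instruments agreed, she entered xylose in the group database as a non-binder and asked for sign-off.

The entry is premature, because both instruments would miss a separate pocket that buries xylose's anomeric hydroxyl. The sensor's linker occupies that position, and polarisation responds only when the tracer is displaced. Xylose could therefore bind as tightly as galactose.

She should titrate each free sugar into the lectin in a calorimeter, subtract sugar-into-buffer heats and compare dissociation constants, repeating any flat run at a second temperature. Until then, the entry should read: "Immobilised xyloside was not bound and free xylose competed poorly. Its affinity in solution is undetermined."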